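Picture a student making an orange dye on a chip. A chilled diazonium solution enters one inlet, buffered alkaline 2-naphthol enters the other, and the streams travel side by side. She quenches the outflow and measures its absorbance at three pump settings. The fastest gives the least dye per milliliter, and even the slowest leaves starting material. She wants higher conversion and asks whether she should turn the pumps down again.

Yes, she should. Slowing can backfire when a byproduct accumulates and destroys the reactive intermediate, as iodine apparently does to aryl radicals during diazonium/iodide grafting. But look at her second inlet. It carries naphthol, which couples directly with the diazonium ion. This route needs no radicals and makes no iodine, so extra time simply allows more mixing and coupling. Residence time is channel volume divided by total flow. She can halve both flows to double it, let the output settle, measure again, and continue until conversion is sufficient.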